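A target can be plentiful and still seem scarce if the site used to recognise it is covered.

Inside cell nuclei, HIV-1 capsids wear a layer of the host protein CPSF6, which keeps antibodies off and makes the capsids appear lost. Displacing it with a drug restores staining in HeLa-derived cells. T cells also need methanol extraction, for unknown reasons.

When the protein α2δ1 is pulled down with different receptor subunits, an antibody to an internal site sees it with one partner but misses it with others. Antibodies to another region reveal it in all of them. Sugars possibly conceal the internal site.

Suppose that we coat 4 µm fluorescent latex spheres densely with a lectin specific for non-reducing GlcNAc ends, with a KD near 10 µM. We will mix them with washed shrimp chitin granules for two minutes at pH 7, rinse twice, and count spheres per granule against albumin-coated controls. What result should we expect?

This readout also hangs on one type of site, and will shrink with every site that is inaccessible.

| Target | Site needed | Obstacle | False conclusion |
|---|---|---|---|
| Capsid | Capsid surface | Host protein | Capsid is gone |
| α2δ1 | Internal segment | Possibly sugars | Partner is unbound |
| Chitin | One end per chain | Probably packing | Lectin is inactive |

Counts may barely exceed the controls. Chitin differs in having few sites to begin with, so it helps to make more.

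Yeast displaying such a lectin can fail to hold untreated commercial chitin beads, apparently because too few ends are reachable at once, yet adhere after partial chitinase digestion. Whether spheres and granules behave alike needs checking. Reserve untreated granules, and digest the rest with mixed endo- and exochitinases, starting tentatively at 0.1–1 mg/mL, pH 6 and 25 °C for 15–240 minutes. Wash off competing sugars and test both kinds of sphere on both preparations. If the suspicion is right, only lectin spheres on digested granules should attach strongly.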